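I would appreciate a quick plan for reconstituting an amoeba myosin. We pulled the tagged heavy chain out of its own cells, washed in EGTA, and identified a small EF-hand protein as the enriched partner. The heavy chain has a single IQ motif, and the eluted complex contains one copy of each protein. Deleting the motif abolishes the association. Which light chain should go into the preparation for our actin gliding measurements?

Most people would start by coexpressing the enriched partner, and here that is right. The choice becomes risky on necks with several IQ motifs, where one firmly attached chain survives washing while calmodulin is lost from neighboring sites. Your myosin has just one site, and the recovered partner already fills it.

Express the heavy chain with that EF-hand protein, purify by affinity and gel filtration, and confirm that the product is still one-to-one. Then record gliding in your normal EGTA buffer. Nothing here calls for a calmodulin search or supplement.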